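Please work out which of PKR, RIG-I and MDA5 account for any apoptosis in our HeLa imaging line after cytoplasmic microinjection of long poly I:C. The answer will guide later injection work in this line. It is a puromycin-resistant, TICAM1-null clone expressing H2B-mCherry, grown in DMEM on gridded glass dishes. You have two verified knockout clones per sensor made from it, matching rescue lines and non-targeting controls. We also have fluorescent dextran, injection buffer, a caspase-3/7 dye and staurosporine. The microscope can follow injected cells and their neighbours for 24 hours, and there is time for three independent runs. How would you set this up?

I already have the tools to assign a sensor, since two knockout clones and their rescues should separate gene effects from clonal quirks. Poly I:C leaking from the needle could reach TLR3, but the TICAM1 deletion closes that route. Puromycin resistance would matter only if I still had lines to select. Injection injury will show up in buffer controls, and dextran will let me exclude nuclear hits and immediate ruptures.

I am less sure about dose. Too much RNA could let the remaining sensors kill every cell despite a knockout, making a real contributor look irrelevant at 24 hours. A large excess can also spread PKR molecules across separate stretches of RNA, hindering the dimerisation that activates them. Too little would leave no deaths to explain. Since the answer must guide later injections, I want the dose intended for that work, and the timing of death should expose partial protection that a final count would hide.

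Interferon from injected cells could raise sensor levels nearby, especially if MDA5 starts out scarce. Similar numbers of injections per dish should keep that comparable, and following the neighbours will reveal bystander death. Even so, a requirement for one sensor might reflect its inducing another, and negative single knockouts would leave redundancy open.

I will inject about 50 cells per line with poly I:C and dextran at the intended working dose, and a similar number with buffer and dextran in separate dishes, covering knockouts, rescues and non-targeting controls in each of three runs. Staurosporine will confirm that every line can die and report it. I will score time to caspase signal with chromatin condensation over 24 hours, treating runs as the replicates, and credit a sensor when both knockouts reduce or delay apoptosis and rescue restores it.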